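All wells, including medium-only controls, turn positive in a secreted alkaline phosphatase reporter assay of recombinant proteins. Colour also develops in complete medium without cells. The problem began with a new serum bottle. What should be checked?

Check whether the new serum was heat-inactivated. Serum contains its own alkaline phosphatase, at levels that vary between lots, and colour without cells makes this much the likeliest cause.

To confirm it, set up a cell-free plate with detection reagent plus water, basal medium, medium with the old or another trusted serum, and medium with the new serum before and after heating. Use your normal volumes and incubation time. If only the new serum gives colour and heating reduces it, you have the answer.

The usual fix is 30 minutes at 56 °C, timed from when the serum reaches temperature, with occasional swirling. Some lots retain activity even when sold as heat-inactivated. In that case, heat the harvested supernatants at 65 °C for 10 to 30 minutes before adding substrate, because the placental-type reporter enzyme tolerates this much better than serum phosphatase does. Include a known positive supernatant to check recovery. If cells normally grow directly in detection medium, you will need to switch to testing supernatants for this.

Less likely is microbial contamination of the bottle or the medium made from it, since microbes also produce phosphatases. Look under the microscope and incubate some antibiotic-free medium containing that serum at 37 °C for two or three days. Discard it if anything grows, along with exposed cultures. If the water or basal medium wells also change colour, remake the detection reagent and replace the affected stock.

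Should background persist, change serum lot, or use 1 to 2% serum during stimulation after checking that the positive control still responds. Repeat the affected experiments, since subtracting a high blank won't restore lost assay range. In future, test a sample of each lot without cells before ordering, and reserve a good one.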